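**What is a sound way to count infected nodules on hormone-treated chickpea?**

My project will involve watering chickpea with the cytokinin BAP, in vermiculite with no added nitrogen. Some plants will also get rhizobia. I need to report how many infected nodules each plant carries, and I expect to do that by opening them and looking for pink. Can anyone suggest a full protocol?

**Best answer**

Counting everything pink risks overstating infection. Under your conditions, BAP induces pseudonodules without rhizobia, and as they mature they develop pink centres and peripheral vasculature, much like infected nodules. Both features rest on visual observation alone, and the pigment is unidentified. Stained sections are what will tell the two apart.

1. Grow three check groups: uninoculated with your BAP dose, uninoculated with solvent, and inoculated with solvent.
2. Wait for maturity, because young pseudonodules aren't pink. At 5 μM BAP, the colour is visible in four-week-old structures. Halve them and record what you see.
3. Embed a few from each group that has any, including pink ones, in 3% agarose. Cut 100 μm sections and stain with 0.05% toluidine blue at pH 4.4.
4. Look for large, dark purple cells, which mark nodules infected with Mesorhizobium ciceri. Pseudonodules have smaller cells with no staining inside. The dye isn't selective for rhizobia, and a light infection could escape it.
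5. If you remain unsure, allow another round of growth for re-inoculation. Surface-sterilise structures in 1% sodium hypochlorite for 5 minutes, rinse, crush and culture on Bergersen's Modified Medium for 48 hours at 28°C. Put the isolates on sterile-grown chickpea. Process true nodules too, since nodulation by their isolates shows that the test works. Colonies alone don't demonstrate rhizobia: pink pseudonodules yield bacteria, but these fail to nodulate fresh plants.
6. If colour misleads, section a random sample from each plant given both BAP and rhizobia, and multiply its total count by the infected fraction. Treat this as a starting approach, because how well it handles mixed roots isn't known.

Then act on the check. If uninoculated plants have infected-looking cells, confirm rhizobia by re-inoculation, fix any contamination and repeat. If only infected nodules are pink, keep scoring by colour. If pink structures lack infected cells, report infection from sections.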